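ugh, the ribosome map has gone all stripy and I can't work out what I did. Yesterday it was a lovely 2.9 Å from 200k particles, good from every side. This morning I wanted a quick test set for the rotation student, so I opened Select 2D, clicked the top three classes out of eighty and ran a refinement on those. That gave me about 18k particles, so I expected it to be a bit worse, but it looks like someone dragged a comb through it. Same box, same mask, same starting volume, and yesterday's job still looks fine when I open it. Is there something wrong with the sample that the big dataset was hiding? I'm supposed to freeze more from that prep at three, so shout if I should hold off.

Go ahead and freeze at three. You almost certainly selected too few views. Each 2D class is essentially one viewing direction, so three classes leave big gaps that smear the map into stripes. Yesterday's map shows that the sample is fine.

1. Compare the two jobs' viewing direction plots. Today's should show a few tight spots and yesterday's broad coverage.
2. Take a random 18k from yesterday's 200k, using Particle Sets Tool in cryoSPARC with randomisation on.
3. Refine with the same settings. Expect lower resolution, but a map that looks good from every side.

If the student needs to practise Select 2D, have them keep every decent class, including the rare views. Save the stripy job too, as it makes a lovely lesson in orientation bias.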